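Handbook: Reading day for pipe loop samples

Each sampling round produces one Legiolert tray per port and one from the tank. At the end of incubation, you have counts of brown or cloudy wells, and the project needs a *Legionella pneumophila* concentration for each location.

Analysts usually convert these counts straight to a most probable number, but other bacteria can repeatedly saturate one port's trays while the tank reads truly.

1. Keep every tray, because no location validates another.
2. Under BSL-2 containment, test randomly selected large and small positives from each by species-specific PCR, because appearance cannot identify growth.
3. If all confirm, report the estimate and number tested, which indicates certainty.
4. Otherwise, test the remaining positives and recalculate from confirmed wells, or report "unquantifiable," because the estimate does not scale proportionally.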